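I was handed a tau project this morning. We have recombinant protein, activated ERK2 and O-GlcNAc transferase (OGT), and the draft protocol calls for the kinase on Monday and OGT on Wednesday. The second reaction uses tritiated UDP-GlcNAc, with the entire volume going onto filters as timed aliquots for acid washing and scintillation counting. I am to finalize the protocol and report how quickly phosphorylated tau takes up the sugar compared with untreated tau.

I will phosphorylate first, alongside a matched mock reaction, because phosphorylated tau is the substrate I have been asked about.

Is there any reason to reverse that? There would be if I were preparing a stock with high O-GlcNAc occupancy. That job relies on C8 enrichment, which stops being detectable once tau is phosphorylated, so I would glycosylate, enrich and recycle before adding ERK2. Here, though, everything ends up on filters. I never separate glycosylated molecules from the others, so I have no enrichment to lose. The draft order stands.

What I need is a fair comparison. I will heat, centrifuge and desalt both preparations identically, then estimate the phosphate count by dividing their mass difference by 80 Da. After matching tau concentrations, I will give both the same OGT and labeled donor, with blanks lacking tau to measure background.

I will fit the early, linear part of each blank-corrected time course and report the ratio of the slopes, with its uncertainty from independent reactions.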